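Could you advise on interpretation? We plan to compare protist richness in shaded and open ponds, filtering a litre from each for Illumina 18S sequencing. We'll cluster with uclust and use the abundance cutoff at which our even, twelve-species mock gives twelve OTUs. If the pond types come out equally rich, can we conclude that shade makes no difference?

Your threshold will be chosen on plentiful organisms and then applied to scarce ones. Whenever a rule is fitted to convenient examples, real cases unlike them can vanish without trace. In proteomics, searches designed for fully digested proteins miss long, partly digested fragments, because those are never considered.

Your mock corresponds to the complete digest, and rare protists to the overlooked fragments. Equal counts might therefore mean only that the ponds hold similar numbers of common species. This over-filtering is known for bacterial 16S data. For your marker it is a suspicion to test.

Don't raise the cutoff just to get twelve. Begin mildly, borrowing the 16S convention of 0.005% of total reads as a trial value. If the mock stays several-fold too rich, examine it for chimeras and contaminants, and try UPARSE, mothur or a denoiser, which usually give much cleaner 16S results than uclust. Then inspect which pond OTUs disappear at neighbouring cutoffs, rarefy to equal depth, and see whether the similarity holds throughout.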